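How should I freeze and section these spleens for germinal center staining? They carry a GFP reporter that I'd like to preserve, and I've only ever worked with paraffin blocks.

Fix the spleens lightly before freezing, because soluble GFP leaks out of unfixed sections. Cut each into three or four pieces and fix in methanol-free 4% paraformaldehyde for 2 to 4 hours at 4°C. Wash in PBS, then leave in 30% sucrose in the fridge overnight, or until they sink, to limit ice damage.

Blot the pieces, place them cut face down in OCT, and freeze the molds in isopentane chilled on dry ice. Store them sealed at -80°C.

Let blocks equilibrate in the cryostat for 30 minutes, then cut 8 to 10 µm sections at about -18°C onto charged slides. If they shatter, go a few degrees warmer. Air-dry for 30 to 60 minutes in the dark.

No dewaxing or antigen retrieval is needed, and you should avoid acetone and alcohols, which can quench GFP. Rehydrate in PBS, block with 5% serum and 0.1% Triton X-100, and stain overnight at 4°C for IgD, GL7 and CD35, leaving the green channel free. Wash and use an aqueous antifade mountant. Germinal centers appear as GL7-positive, IgD-negative patches within follicles.

If GFP is dim, add an anti-GFP antibody. If a marker dislikes fixation, try 1% paraformaldehyde or PLP fixative. Practice on a GFP-negative spleen first, which also gives you a control for red pulp autofluorescence.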